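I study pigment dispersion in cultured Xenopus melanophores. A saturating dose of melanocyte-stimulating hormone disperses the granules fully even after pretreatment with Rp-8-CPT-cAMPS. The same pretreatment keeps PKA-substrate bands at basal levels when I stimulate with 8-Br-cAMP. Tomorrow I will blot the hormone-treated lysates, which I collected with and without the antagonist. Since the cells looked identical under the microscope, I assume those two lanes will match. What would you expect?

A whole-cell blot sums many substrates and PKA pools, whereas a response such as dispersion may need only a small fraction of that activity. I would expect the antagonist lane to be weaker than hormone alone, though still above basal. Full dispersion can reflect reserve that bulk phosphorylation lacks.

Include unstimulated samples with and without antagonist, and compare against an analog dose that gives about as much phosphorylation as the hormone. After normalizing for loading, calculate inhibition as 1 − (rise above basal with antagonist)/(rise above basal without it).

Next, run matched hormone dilution series for cAMP, bands and dispersion. For dispersion, report both the plateau and the ratio of inhibited to control EC50. A competitive antagonist can move that curve a few-fold rightward while your saturating dose looks untouched. Confirm PKA involvement with the inhibitor peptide PKI and an inactive control, checking delivery by blot.

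This forecast comes from limited evidence in mammalian smooth muscle, so your curves must establish how far the readouts separate in frog cells.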